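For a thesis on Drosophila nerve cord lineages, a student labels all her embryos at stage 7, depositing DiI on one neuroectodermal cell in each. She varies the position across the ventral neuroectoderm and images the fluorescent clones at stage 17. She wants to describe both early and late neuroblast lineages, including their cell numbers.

**1. When does early labeling miss lineages and first-born cells?**

It does so with heat-induced Flybow, where recombination appears to follow delamination and often the first division. That calls for separate shocks at stages 5–8 and stage 11.

**2. Does that cause operate here?**

No. The dye is already in the neuroectodermal cell's membrane, so the resulting neuroblast carries it whenever it delaminates and passes it to all its progeny.

**3. How should she proceed?**

She should keep labeling at stage 7, identify clones as usual, and count healthy, clearly labeled ones as complete lineages.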